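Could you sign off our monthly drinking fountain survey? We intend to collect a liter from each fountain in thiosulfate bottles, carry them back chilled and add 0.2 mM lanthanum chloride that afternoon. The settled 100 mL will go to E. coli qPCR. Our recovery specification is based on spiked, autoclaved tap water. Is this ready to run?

Your specification describes water that has had a treatment your samples won't get. Whenever test material is processed differently from real material, some of a method's success may belong to the processing.

Lanthanum flocculation is such a case. It can work after autoclaving yet concentrate nothing from fresh tap water, probably because alkalinity is insufficient. You could discard most of the bacteria and report contaminated fountains as clear.

So it needs one change and a pilot. Dissolve sodium bicarbonate to 20 mM (1.68 g per liter) before the lanthanum goes in. This greatly improves capture, to a species-dependent extent, while moving the pH between 7 and 9 does not. Then spike non-autoclaved fountain water with E. coli at about 10⁶ CFU per liter and assay both phases. Look for over 60% of the target in the retained tenth, and repeat near your reporting limit, where capture may be poorer.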